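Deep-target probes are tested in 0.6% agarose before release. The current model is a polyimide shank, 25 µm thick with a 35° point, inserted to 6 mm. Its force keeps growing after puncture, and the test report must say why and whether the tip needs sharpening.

Six millimeters buries enough shank for friction alone to raise force severalfold. Thin points usually cut straight at nearly level force over short distances, whereas conical cracking compresses gel and steepens the trace enormously.

1. Film with DiI (2 mg/mL in ethanol), because slope alone cannot separate cones from friction.
2. Record withdrawal, because substantial resistance suggests friction or adhesion.
3. Consider sharpening for cones and lubrication for drag, then film again, since either may alter cracking.
4. Confirm this in your own gel, because labs' results conflict.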